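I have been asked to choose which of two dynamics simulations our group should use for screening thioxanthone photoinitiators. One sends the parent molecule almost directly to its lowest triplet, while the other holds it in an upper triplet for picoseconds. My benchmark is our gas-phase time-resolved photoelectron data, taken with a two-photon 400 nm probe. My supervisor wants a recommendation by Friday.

Ordinarily I would pick the simulation whose populations match the fitted lifetimes, but that assumes the experiment sees every populated state. If it misses a slow one, I will reward the wrong model and carry the error through the whole screen.

So I first need each state's orbital configuration. Ionization mostly takes the excited electron and leaves the hole where it was. If that upper triplet has a deep hole, its cation may lie beyond our reach. I should be particularly wary if no low-lying singlet shares its configuration.

At each state's geometry, I will compute 6.2 eV − [E(same-hole cation) − E(state)]. If this electron energy is near or below zero, the missing step cannot count against the slower simulation. It would not prove that simulation right either, since the estimate is only a screen. Friday's recommendation would then be an extreme-ultraviolet measurement, or transient absorption in an alkane to look for accumulation, allowing for solvent-shifted rates. If every channel is comfortably open, I can rank the models after checking spectral overlap.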